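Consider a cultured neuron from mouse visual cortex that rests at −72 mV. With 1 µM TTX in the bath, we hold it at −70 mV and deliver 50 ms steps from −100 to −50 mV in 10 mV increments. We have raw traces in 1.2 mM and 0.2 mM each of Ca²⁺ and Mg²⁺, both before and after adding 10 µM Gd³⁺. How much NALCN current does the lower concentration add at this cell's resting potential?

Begin with what each trace contains: NALCN current, background current, and any other current that responds to divalents. TTX removes sodium channel window current, which low divalents would shift toward rest. Average the last 5 ms of each step, and omit leak subtraction, which would erase the signal.

Subtracting normal from low removes everything that ignores divalents. Subtracting the same difference in Gd³⁺ leaves the blockable response:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

It is tempting to equate D at rest with NALCN. However, low divalents can also recruit a voltage-dependent outward current, U(V), which survives both subtractions because Gd³⁺ blocks it too. Thus

D(V) = g(V − E) + U(V),

where g is the added NALCN conductance and E is about 0 mV. Near rest these terms have opposite signs, so D can be small or even outward despite substantial g. Averaging across cells preserves this bias.

U is unidentified and thinly documented, so look for it in this cell. It pulls the reversal well below 0 mV and may visibly activate and inactivate at −60 to −50 mV.

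Dividing by driving force gives

D(V)/(V − E) = g + U(V)/(V − E).

As hyperpolarization shrinks U, this ratio should settle at g. If it never settles, try more negative steps and leave the estimate unresolved. If it is constant throughout, direct measurement is adequate. If it settles near −100 mV, then g ≈ D(−100)/(−100 − E), and

ΔI_NALCN(−72) ≈ 0.72 × D(−100).

Report this together with the net current at rest.

Two assumptions keep the result rough. First, we credited all of D(−100) to NALCN, which may overstate it and takes knockout or knockdown to verify. Second, we made g independent of voltage. In cell lines NALCN can lose conductance with hyperpolarization, in which case our answer is the truth multiplied by g(−100)/g(−72), possibly little more than a third. It is therefore not an upper bound. Inward current that decays during negative steps warns of this, but neither steady traces nor a settled ratio proves that g stays constant up to rest.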